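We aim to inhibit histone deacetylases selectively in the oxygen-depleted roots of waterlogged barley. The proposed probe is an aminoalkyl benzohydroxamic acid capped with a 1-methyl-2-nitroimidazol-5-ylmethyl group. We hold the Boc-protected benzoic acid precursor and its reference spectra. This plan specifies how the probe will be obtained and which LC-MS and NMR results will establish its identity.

We will form the Boc-protected hydroxamic acid first and alkylate it with the chloromethyl nitroimidazole. Conventional alkoxyamine coupling is excluded because the required nitroimidazolylmethyl hydroxylamine is unstable.

Deprotonation will use NaH in dry DMF at −5 °C, followed by chloride addition and 18 hours at room temperature. Batches will remain small and unheated to limit runaway risk. The anticipated 70–85% yield is unverified for this scaffold, so a pilot will come first. Acceptance requires a 139 Da increase, loss of ferric chloride color, and carbon NMR evidence that the methylene sits on oxygen.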